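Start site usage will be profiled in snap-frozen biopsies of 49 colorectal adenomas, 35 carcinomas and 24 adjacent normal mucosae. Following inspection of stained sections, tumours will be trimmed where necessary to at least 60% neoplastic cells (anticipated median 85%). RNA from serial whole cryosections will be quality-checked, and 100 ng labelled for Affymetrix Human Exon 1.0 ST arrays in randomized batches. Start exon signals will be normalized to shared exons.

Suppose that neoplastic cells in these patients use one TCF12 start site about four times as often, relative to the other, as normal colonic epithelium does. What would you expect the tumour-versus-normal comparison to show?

The array measures start site usage averaged over all cells in a section, weighted by how much TCF12 RNA each contributes. Normalizing to shared exons removes differences in overall expression but leaves differences in cell mixture. This deserves attention because TCF12 is also expressed in lymphocytes and fibroblasts, and normal mucosa contains more non-epithelial tissue than a tumour that is 85% neoplastic.

A rough example shows the scale. Suppose the favoured site supplies 20% of transcripts in normal epithelium and 50% in neoplastic cells, a fourfold change in the ratio between sites. Let other cells supply 40% of TCF12 RNA in normal biopsies and 15% in tumours. If they use the sites as normal epithelium does, the measured change is about 3.3-fold. If they use both equally, it is about 2.1-fold, and if they use only the other site, it is about 5.4-fold. Cancellation would require them to use the tumour-favoured site almost exclusively while supplying about half the normal signal. That is possible, but nothing given suggests such an extreme combination, and the high tumour purity keeps the neoplastic signal dominant.

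Start exons also carry few probes, and background hybridization compresses ratios when an exon is weakly expressed. This should reduce the apparent change, but would hide it only if the informative probes were near background. With 84 tumours and 24 normal samples, even a twofold shift should be readily detectable.

The comparison should therefore show a clear shift towards the favoured start site in both adenomas and carcinomas, probably around two- to threefold in the ratio between sites. Relative to shared exons, the favoured start exon should rise and the other should fall, each by less than the change in their ratio. The bulk result should give the right direction, although measuring the exact change within epithelium would require microdissection.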